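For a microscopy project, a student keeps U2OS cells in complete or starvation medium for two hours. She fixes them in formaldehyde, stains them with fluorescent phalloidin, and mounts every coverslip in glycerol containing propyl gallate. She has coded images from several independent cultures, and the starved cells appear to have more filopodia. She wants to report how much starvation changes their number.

**Question 1. When can propyl gallate alter a filopodia count?**

It can raise the count when living U2OS cells encounter it during starvation. The probable reason is that it acts like superoxide dismutase, turning released superoxide into H₂O₂, which signals for more protrusions. In that setting, one would check whether catalase cancels the increase and whether H₂O₂ induces filopodia in fed cells.

**Question 2. Could that have happened on these coverslips?**

No. The cells were fixed before they met the compound, and fixed cells cannot respond to a signal or build filopodia. Here propyl gallate simply slows the fading of the stain. Its presence calls for no catalase or peroxide controls.

**Question 3. How should she obtain her answer?**

She should count filopodia in the coded images using one scoring rule, then subtract the fed mean from the starved mean for each independent culture. She can report the average difference with a confidence interval, treating cultures as replicates. A higher count in the starved group can be read in the ordinary way, as an effect of the starvation treatment.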